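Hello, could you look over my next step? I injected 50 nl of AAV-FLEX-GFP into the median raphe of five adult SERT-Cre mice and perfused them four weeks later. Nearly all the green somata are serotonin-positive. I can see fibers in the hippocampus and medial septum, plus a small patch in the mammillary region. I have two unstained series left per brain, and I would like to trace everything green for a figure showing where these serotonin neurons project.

Confirm the axons in all three regions before tracing. FLEX vectors can express without Cre, so a few non-serotonergic neurons could supply that patch despite your convincing somata.

Stain one spare series for GFP, serotonin transporter (SERT) and serotonin together. Take confocal stacks of every field (63×/1.4, one Airy unit), accepting fibers only where either marker follows GFP through consecutive planes. For each region and mouse, report colabeled length divided by total GFP length. Draw only confirmed fields, and list GFP-only fibers as unconfirmed, because genuine axons sometimes stain faintly.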